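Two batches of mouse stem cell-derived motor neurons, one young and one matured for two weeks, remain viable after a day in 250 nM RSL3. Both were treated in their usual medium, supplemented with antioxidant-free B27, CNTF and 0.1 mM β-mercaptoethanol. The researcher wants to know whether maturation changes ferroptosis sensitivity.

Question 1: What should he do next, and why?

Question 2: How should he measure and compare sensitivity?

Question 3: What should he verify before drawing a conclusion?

**Answer 1.** He should omit β-mercaptoethanol (BME) during treatment, keeping matched sister wells with it for comparison. Even with antioxidant-free B27, this thiol can block killing by RSL3, although the drug's target, GPX4, lies downstream of cysteine supply. Protection at both ages could conceal a real difference. He should check for other antioxidants, exchange the medium fully and leave BME out of that arm's drug dilutions.

**Answer 2.** At each age, he should expose both arms for 24 hours to a twofold series spanning roughly 2 µM to under 1 nM. Using controls in each medium, he calculates viability as 100 × (treated − blank) / (vehicle − blank). The BME-free EC50 values provide the age comparison.

**Answer 3.** Vehicle wells must tolerate the withdrawal, 1 µM ferrostatin-1 should rescue treated cells, and GFP-free cultures should show BODIPY-C11 oxidation. Because reports of BME protection conflict, he should measure it himself as EC50 with BME divided by EC50 without, giving a lower bound if protected cells never fall to half viability.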